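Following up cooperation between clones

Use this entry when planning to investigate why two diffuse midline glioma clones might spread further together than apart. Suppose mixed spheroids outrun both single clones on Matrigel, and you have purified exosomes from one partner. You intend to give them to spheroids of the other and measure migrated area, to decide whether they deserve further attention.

Every area you measure comes from cells already releasing their own exosomes. In these spheroids, adding a sibling's exosomes causes no detectable change in migration, yet partly restores it when the release inhibitor GW4869 has slowed it.

1. Check that 10 µM GW4869 reduces vesicle release and spares viability, adjusting if necessary, because dying cells also spread less.
2. Plate DMSO and GW4869 groups together, each with and without donor exosomes, because the vehicle pair alone can miss activity.
3. Give exosomes at 10 µg of protein per mL every one to two days and keep the drug present, so that both exposures continue.
4. Image daily and divide migrated area by starting area to allow for unequal spheroids.
5. Measure rescue against GW4869 alone. Recovery is partial, so demanding the untreated level would reject real responses.
6. Record rescue as activity in inhibited cells, since it does not show that exosomes explain the spread of untreated mixtures.
7. Keep any preparation that rescues reproducibly on the list for follow-up.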